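Whatever you attach to a protein can make contacts of its own. Trim a bacterial protein to a small fragment, add the red fluorescent tag mCherry, and it may still gather at the cell pole. Use a tag that cannot pair, and it spreads out. Probably mCherry sticks weakly to itself, replacing a lost pairing domain. So the apparent cost of damaging a protein depends on what is fastened to it.

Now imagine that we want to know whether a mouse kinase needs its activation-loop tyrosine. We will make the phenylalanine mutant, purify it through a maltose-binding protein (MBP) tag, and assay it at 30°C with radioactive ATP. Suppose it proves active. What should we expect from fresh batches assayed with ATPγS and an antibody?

Ask yourselves what stays constant. Our mutant, like that fragment, is never seen without its companion. If MBP is steadying it, MBP will steady it again. Expect agreement, then, even if the native enzyme badly needs that tyrosine.

We don't know that this happens in the mouse enzyme. We do know of a plant kinase whose wild type works with MBP or GST, while its phenylalanine mutant works well only with MBP, for reasons still unsettled. So spend your effort on a second tag. Make wild type, mutant and a dead control both ways, cut the tags off some of each, and compare initial rates mole for mole. Only activity that persists across those forms lets you say the substitution is tolerated.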